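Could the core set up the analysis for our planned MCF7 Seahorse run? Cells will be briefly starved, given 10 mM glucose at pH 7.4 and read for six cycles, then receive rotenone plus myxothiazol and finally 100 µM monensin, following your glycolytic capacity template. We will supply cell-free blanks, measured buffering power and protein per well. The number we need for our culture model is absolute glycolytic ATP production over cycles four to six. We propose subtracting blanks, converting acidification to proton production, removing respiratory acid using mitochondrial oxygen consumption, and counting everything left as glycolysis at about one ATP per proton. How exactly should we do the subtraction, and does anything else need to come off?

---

Where does the glucose go? Some leaves as lactate, with one proton and one net ATP per lactate. Some becomes pyruvate and is oxidized to CO₂. I need to separate those acids first.

For each cycle, I would subtract blank acidification and divide by buffering power, in mpH per pmol of protons. Mitochondrial oxygen consumption is that cycle's rate minus the stable rate after rotenone and myxothiazol, before monensin. Glucose oxidation gives one CO₂ per O₂. With a pK near 6.1, each CO₂ yields about 0.95 protons at pH 7.4. So respiratory acid is 0.95 times mitochondrial oxygen consumption.

Is other acid left over? The pentose phosphate pathway releases CO₂, but I expect little beside the lactate from MCF7 cells in 10 mM glucose. Exported pyruvate carries the same ATP yield as lactate. Acid from refilling sugar phosphate pools should have mostly faded by cycle four. Should the starved baseline come off? No. Much of it is respiratory acid, which I would then remove twice.

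Does any glycolysis escape the count? Yes. Pyruvate that enters mitochondria has already made glycolytic ATP, and I just subtracted its only acid signal. Each fully oxidized glucose gives two glycolytic ATP and uses six O₂. That leaves 0.33 ATP per O₂ missing. If lactate output and oxygen use were equal, the proposal would miss a quarter of the total. Glutamine or fat oxidation would shrink this term, so I am sure of the omission but less sure of its size.

I would subtract nothing further. Take lactate-linked ATP as total proton production minus 0.95 times mitochondrial oxygen consumption. Then add 0.33 times mitochondrial oxygen consumption to get total glycolytic ATP. Average cycles four to six and divide by each well's protein. Report pmol ATP per minute per µg, stating that the added term assumes glucose fuels respiration.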